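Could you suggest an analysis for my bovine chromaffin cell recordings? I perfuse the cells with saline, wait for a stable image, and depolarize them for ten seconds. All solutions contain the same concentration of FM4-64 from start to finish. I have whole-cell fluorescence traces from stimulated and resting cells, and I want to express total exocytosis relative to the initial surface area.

Slow FM4-64 escape causes underestimates when fusion is inferred from dye loss, because retrieved membrane can remain stained. That calls for a scavenger and, since labs' findings conflict, a check with faster-dissociating FM2-10. Your dye is always in the bath, however. Fusion adds stainable membrane, and retrieved membrane stays counted, so nothing depends on escape.

Use the standard analysis without scavenger. Subtract background, divide the fluorescence increase by the prestimulus value, and check resting cells for drift. This estimates cumulative membrane addition as a fraction of the starting surface.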